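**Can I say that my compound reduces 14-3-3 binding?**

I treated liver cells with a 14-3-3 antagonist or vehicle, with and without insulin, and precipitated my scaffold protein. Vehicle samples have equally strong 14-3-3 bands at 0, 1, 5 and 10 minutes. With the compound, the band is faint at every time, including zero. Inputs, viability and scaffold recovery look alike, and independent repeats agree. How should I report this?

Yes, report reduced association. Divide 14-3-3 by precipitated scaffold, set resting vehicle to 1, and plot the replicates.

An antagonist can leave extra complex when it prevents a stimulus from releasing a partner. CGS9343B does this to EGF-driven release of calmodulin from overexpressed KSR1, without affecting resting binding, and the difference survives immunoprecipitation. However, your vehicle time course shows that insulin causes no release to block, and your compound already lowers binding at rest. The straightforward interpretation holds, although demonstrating direct competition would take a binding assay with purified proteins.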